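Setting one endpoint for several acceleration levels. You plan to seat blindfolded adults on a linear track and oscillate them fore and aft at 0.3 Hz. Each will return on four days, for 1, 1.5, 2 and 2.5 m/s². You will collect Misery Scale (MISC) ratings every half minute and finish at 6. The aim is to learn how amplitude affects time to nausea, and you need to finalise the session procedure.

The weak point is treating 6 as a comfortable place to finish. Over a series like this, roughly one participant in four retches or vomits on some occasion within 30 seconds of reporting it. Neither a steady climb nor a plateau means that there is time to spare.

Write vomiting into the consent form, and place bags and cleaning materials at the seat for every amplitude. Without a firm rate per session, one in four is a conservative allowance for supplies and turnaround.

Check scale use in a pilot. Teach that 6 marks the onset of mild nausea, offer another way to quit, and pair each rating with a yes/no nausea question. After five minutes of observation, ask about nausea onset and its strength at stopping. Late reporting calls for retraining and trying a stop at any nausea. Retching within seconds of onset calls for trying 5 or 4. Neither change is known to prevent vomiting.

Because a lower cutoff would remove time to nausea, retain 6 and prepare for vomiting on all four days.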